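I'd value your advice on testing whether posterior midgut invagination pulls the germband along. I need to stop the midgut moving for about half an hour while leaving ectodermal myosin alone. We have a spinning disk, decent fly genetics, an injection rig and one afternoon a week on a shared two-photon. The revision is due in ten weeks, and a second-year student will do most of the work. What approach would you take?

I'd use the two-photon to cauterize a line across the dorsal posterior epithelium at late cellularization, tacking it to the vitelline membrane in the midgut's path. Have the student focus right where the cells meet the membrane, since burns a few micrometers deeper tend to hold at first and then detach. Then film on the spinning disk. Allow two afternoons for calibration and four for data, aiming for 10 to 15 embryos each of anchored, untreated and off-path burn controls.

Image membranes and myosin together, to show that the anchor holds for the full half hour and ectodermal myosin keeps its level and polarity. An anchor could also obstruct the germband, so measure cell shape: lost pull predicts less early stretching, before any crowding.

Order torso-like stocks now as your independent test and fallback. Embryos from mutant mothers lack posterior midgut invagination, though terminal fates change too. I'd skip injected inhibitors, which would spread to the ectoderm.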